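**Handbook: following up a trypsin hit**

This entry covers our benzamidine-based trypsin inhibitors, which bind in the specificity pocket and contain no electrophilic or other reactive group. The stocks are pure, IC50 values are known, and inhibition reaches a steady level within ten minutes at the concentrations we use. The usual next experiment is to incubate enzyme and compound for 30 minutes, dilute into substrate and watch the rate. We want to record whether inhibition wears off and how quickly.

Keep the 30-minute preincubation and run the ordinary dilution assay. Comparing 1 and 12 hours matters for mild electrophiles, such as unsaturated esters, which can inhibit promptly yet take hours to become permanently attached. These compounds have no group that could form such a bond, so reaching binding equilibrium is enough.

1. Mix trypsin at 100 times its assay concentration with inhibitor at about ten times its IC50, keeping inhibitor in excess over enzyme. This occupies most of the enzyme while allowing dilution to bring the compound well below its IC50.

2. Prepare a vehicle control at the same moment. Trypsin can digest itself, so the reference must have aged as long as the sample. Include known reversible and irreversible inhibitors to show that the assay distinguishes them.

3. Incubate for 30 minutes. Inhibition settles within ten, so this leaves a comfortable margin.

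4. Dilute 100-fold into substrate at about five times Km and start reading immediately. Dilution favours dissociation, and the substrate competes against rebinding.

5. Fit curved traces to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k. Here P is product, t is time since dilution, vᵢ and vₛ are the initial and final rates, and k is the recovery rate constant. If a trace is straight and close to the control from the outset, use its slope, because recovery was too fast to resolve.

6. Calculate R = vₛ/v(control), using data collected before substrate depletion bends the traces. A small shortfall from full recovery can reflect the inhibitor that remains after dilution.

7. Report substantial recovery as reversible inhibition, giving R, any measurable k and the preincubation time so that others can repeat the conditions. No overnight incubation is needed to support that conclusion for this series.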